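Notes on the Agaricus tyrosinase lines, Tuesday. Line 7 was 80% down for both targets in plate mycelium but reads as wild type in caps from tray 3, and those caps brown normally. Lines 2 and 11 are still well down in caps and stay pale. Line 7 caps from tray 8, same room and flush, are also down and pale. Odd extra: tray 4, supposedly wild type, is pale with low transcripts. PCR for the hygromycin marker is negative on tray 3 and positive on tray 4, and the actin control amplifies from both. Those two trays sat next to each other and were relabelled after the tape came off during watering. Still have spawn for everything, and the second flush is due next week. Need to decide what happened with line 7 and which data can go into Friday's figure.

Trays 3 and 4 were almost certainly swapped at relabelling. Tray 3 lacks the marker and behaves as wild type, while tray 4 carries it and is silenced. Loss of silencing wouldn't remove the marker or explain tray 4, and actin rules out failed DNA preps. Tray 8 shows that line 7 stays silenced in caps.

For Friday, I'll use lines 2 and 11, line 7 from tray 8, and the mycelium data. Trays 3 and 4 stay out, because the marker shows that tray 4 is transgenic but doesn't identify the line.

Next steps:

1. Today I'll record the suspected swap, keep the original sample IDs, and label the trays themselves with paint marker.
2. I'll check whether tray 4 was used as the qPCR calibrator or browning control, and recalculate against an unaffected wild-type tray if so. If there isn't one, tray 3 can serve as a provisional marker-negative control, stated in the legend.
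3. I'll repeat the marker PCR on fresh tissue from trays 3, 4 and 8 alongside line 7 and wild-type spawn. Reassigning tray 4 to line 7 would take a junction PCR or Southern, only worthwhile if I need the replicate.
4. Next week's flush gives me a repeat of expression and browning. I only need to respawn if those results disagree.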